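A neutrophil spun through a density gradient releases some of its myeloperoxidase. Certain blood analysers recognise white cells by that very enzyme, so they call the depleted neutrophil a monocyte. The cell is still in the tube, and a stained slide identifies it correctly. Whenever stress can remove an identifying label, a count of labels can stray from a count of cells.

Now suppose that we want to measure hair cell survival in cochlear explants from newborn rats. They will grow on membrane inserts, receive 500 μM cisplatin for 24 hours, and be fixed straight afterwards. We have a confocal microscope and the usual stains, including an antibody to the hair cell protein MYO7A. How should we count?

Think of cisplatin as the rough handling and MYO7A as the enzyme. Any hair cell that lost its stain would inflate our estimate of death. In neonatal mouse explants, this exposure nearly erases MYO7A from intact cells, probably by blocking protein synthesis rather than by causing release, and a drug-free day restores almost all of it.

In rats that is a suspicion, so score survival by a phalloidin-stained bundle or cuticular plate over an intact nucleus. Count MYO7A separately, and include a 24-hour washout group. If rats behave like mice, MYO7A counts should dip and rebound while structural counts hold steady.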